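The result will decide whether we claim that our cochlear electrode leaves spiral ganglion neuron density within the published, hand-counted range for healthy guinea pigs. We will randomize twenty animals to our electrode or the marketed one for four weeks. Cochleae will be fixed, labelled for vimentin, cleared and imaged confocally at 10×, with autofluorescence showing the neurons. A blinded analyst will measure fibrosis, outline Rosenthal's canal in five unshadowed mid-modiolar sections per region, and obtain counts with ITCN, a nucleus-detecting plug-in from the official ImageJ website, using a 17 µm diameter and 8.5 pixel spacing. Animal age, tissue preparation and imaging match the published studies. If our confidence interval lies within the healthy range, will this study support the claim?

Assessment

The claim sets our absolute density against numbers obtained by hand, so the two need to be on the same scale. Randomization and blinding protect the comparison between electrodes, where a shared counting bias would largely cancel. Against an external range, that bias stays in the result.

Tissue shrinkage could shift density by packing the same neurons into a smaller canal, and age could shift it through natural loss, but preparation and age match the reference, so neither should matter much. Shadowing could hide cells, but we are using unshadowed sections. Ten animals per group may give a wide interval, yet provided the animal is our unit, that only makes it harder to fit inside the range.

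That leaves the counting itself. ITCN looks for roughly round blobs of a specified size, which suits distinct, stained nuclei. We are giving it autofluorescent cell bodies, closely packed among glia, fibres and other structures that also glow. A person can recognize a neuron by its shape and context, whereas the plug-in may split one uneven cell, merge neighbours or count background. A 17 µm diameter is reasonable for the cell body, but does not establish one detection per neuron. If pixels are around a micrometre wide, for example, 8.5 pixel spacing permits two detections within one cell. An overcount of 25% would make a 20% loss look exactly normal, while an undercount could make healthy ears look damaged. More sections would narrow the interval without moving it towards the truth, and the marketed electrode cannot anchor us, because those ears are implanted too.

As designed, then, an interval inside the healthy range would not be enough. We can be sure the counts are uncalibrated by anything described here, although the size and direction of any bias are unknown. We should have a blinded analyst hand-count the same images under the reference counting rules and base the claim on that interval, which requires no additional animals.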